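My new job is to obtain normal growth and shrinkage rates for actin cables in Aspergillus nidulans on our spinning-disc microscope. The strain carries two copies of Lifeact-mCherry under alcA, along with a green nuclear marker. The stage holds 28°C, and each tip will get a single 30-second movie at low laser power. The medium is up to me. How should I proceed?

Most people would ask about light damage, but one brief, dim exposure per tip makes that a minor concern.

The cells will, however, spend all night making something that sticks to the filaments I want to time. A tool in contact with working machinery can reset its pace without making the cell look ill. Recording from certain neurons through a pipette gradually strengthens their synapses, possibly by washing out a calcium buffer, so even untreated cells give an altered baseline.

Lifeact is my pipette, though its known effect runs the other way: it stabilizes actin, so I could report sluggish cables as normal.

With Lifeact-GFP, even the usual glycerol medium drives alcA enough to slow elongation about sixfold. I suspect the same of our construct. I'll start with 2% threonine plus 0.01% glucose, which expresses less than glycerol and largely restores dynamics with the GFP version. Since our tag and copy number differ, I'll try several nearby glucose levels at fixed inoculum, volume and growth time. I'll keep the dimmest trackable condition and check it against a separate GFP-tropomyosin strain on 2% glycerol, looking for roughly 0.4–0.6 µm/s.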